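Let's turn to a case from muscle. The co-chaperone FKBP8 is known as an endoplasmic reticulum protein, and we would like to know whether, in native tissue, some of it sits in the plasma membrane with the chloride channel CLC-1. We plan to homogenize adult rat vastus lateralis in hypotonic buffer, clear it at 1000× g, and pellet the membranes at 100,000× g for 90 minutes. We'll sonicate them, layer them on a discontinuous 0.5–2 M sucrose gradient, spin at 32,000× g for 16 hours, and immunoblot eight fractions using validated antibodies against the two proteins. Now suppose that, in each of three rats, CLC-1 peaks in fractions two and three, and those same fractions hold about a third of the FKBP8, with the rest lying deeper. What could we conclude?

Your blot reports how far the vesicles carrying each protein travelled in sucrose. Two proteins can therefore share a fraction without ever sharing a membrane, and antibody validation doesn't help with that.

The main question is what else reaches fractions two and three. Skeletal muscle contains far more sarcoplasmic reticulum than surface membrane, and its vesicles span a broad density range. Terminal cisternae tend to run deep, while light longitudinal reticulum overlaps sarcolemma and transverse tubules. Sonication fragments these membranes further, and eight fractions give only coarse resolution. To explain your result, about a third of the FKBP8-bearing internal membrane would have to run light, which is quite plausible for a crude muscle preparation.

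FKBP8 also resides in the outer mitochondrial membrane. Your 1000× g spin leaves many mitochondria in the sample, and hypotonic treatment and sonication release light outer membrane vesicles. These could supply a further part of the signal.

Now imagine that there is no FKBP8 at the surface at all. You could still see CLC-1 peaking near the top, a sizeable minority of FKBP8 alongside it, and the rest lying deeper. All three rats would agree, because the overlap comes from the method.

You could conclude only that some FKBP8 co-fractionates with CLC-1 in light membranes. That doesn't establish a plasma membrane pool, much less one amounting to a third of the protein. I would probe the same fractions for Na/K-ATPase, SERCA1, calnexin and VDAC, expecting appreciable SERCA1 in two and three. To test location, immuno-isolate surface vesicles from unsonicated material and ask whether FKBP8 is enriched beyond the reticulum and mitochondrial markers, or use immunogold microscopy on intact fibres. Ordinary surface biotinylation could miss it, since FKBP8 faces the cytosol.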